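A protease biochemist would naturally assume that near-neutral buffer gives every enzyme a fair hearing. Yet caspase-8 cuts the cell-death protein gasdermin E weakly there, and markedly better at the mild acidity that stressed cells can reach. The reason is unknown, and ordinary controls give no warning.

An analysis setting can be equally partial. Grid cells, which help animals navigate, have collective activity shaped like a torus. Selecting the most active moments makes recordings show this shape better than non-oscillating simulations, probably by capturing reliable peaks in one and noise in the other. Random selection reverses the ranking.

These cases have no mechanism in common, but in both, uniform treatment rewards whichever candidate it happens to suit.

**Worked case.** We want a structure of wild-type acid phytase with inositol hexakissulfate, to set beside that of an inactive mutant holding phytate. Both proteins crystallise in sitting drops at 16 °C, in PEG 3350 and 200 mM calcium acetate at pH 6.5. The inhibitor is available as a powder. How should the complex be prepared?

Two different ligands are expected to perform in one environment, although success with the first says little about the second's range. The crystallisation pH is our standard buffer or selection rule, and the analogue is the disadvantaged candidate. Soaking or cocrystallising there gives an empty site, falsely suggesting a poor mimic.

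The size and direction must be learned by measurement. For this pair, IC50 climbs from roughly 10 µM at pH 3.0 to 1 mM at 5.5, perhaps because neighbouring carboxylates lose protons.

Therefore determine IC50 across pH at fixed substrate concentration, and soak where inhibition is greatest and diffraction survives. Warm a 30 mM inhibitor stock to 42 °C and dilute it to 9 mM in a fresh solution containing 0.6 M glycine pH 3.0, 20% PEG 3350 and 20% glycerol. This omits calcium acetate, which may also help. Soak for 10–25 minutes at 16 °C, then cryoprotect with only PEG and glycerol increased, to 22% and 30%.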